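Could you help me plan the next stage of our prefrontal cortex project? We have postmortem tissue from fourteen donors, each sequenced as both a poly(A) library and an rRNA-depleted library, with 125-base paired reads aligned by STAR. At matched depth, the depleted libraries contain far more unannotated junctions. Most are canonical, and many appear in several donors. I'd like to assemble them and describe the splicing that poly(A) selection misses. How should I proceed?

The usual approach is to trust canonical junctions with good overhangs in several donors, but alignment artifacts can meet all those conditions. When a read from a repeat carries a polymorphism, edit or error, STAR may split it between neighboring copies. Depleted brain libraries contain much intronic RNA, so expect several percent of their spliced alignments to be suspect, roughly five to eight times the poly(A) share.

Before assembling, run EASTR on each library, or reproduce it as follows.

1. Take a 100-base window centered on each of a junction's splice sites.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Keep the junction if nothing aligns.
3. Extract the central 30 bases of both aligned segments, and make a hybrid from the 15 exonic bases on each side. Count end-to-end genomic hits for all three with Bowtie2.
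4. Treat similarity as two-anchored when it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag these junctions if both segments map repeatedly or the hybrid maps contiguously.
5. Among the others, keep likely duplicated exons, which have offsets of at least 43 bases and no hybrid hit. Flag the rest only if both segments have about ten or more hits.
6. Remove the supporting alignments, and screen your guide annotation too.

Don't simply exclude everything overlapping repeats, since some of those junctions are real. Confirm that removals are overwhelmingly unannotated and score poorly in SpliceAI. Assemble before and after filtering, expecting almost no reference transcripts to disappear, and inspect losses in tandem gene families.

Finally, report each preparation's flagged fraction and recount distinct junctions, because alignment percentages cannot tell you how many are false. Interpret only the remaining excess. The screen has little experimental validation, so test important survivors by RT-PCR and sequencing.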